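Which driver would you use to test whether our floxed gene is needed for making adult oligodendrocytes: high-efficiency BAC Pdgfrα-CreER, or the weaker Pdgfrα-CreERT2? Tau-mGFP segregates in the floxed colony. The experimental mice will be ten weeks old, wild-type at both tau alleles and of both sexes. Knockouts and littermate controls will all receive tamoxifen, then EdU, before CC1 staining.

Tamoxifen's own effects needn't trouble you, since both groups get it. The mention of Tau-mGFP caught my eye, because a driver's specificity can change with its reporter. The efficient Kang line, clean with Rosa26-YFP, can give CNS-wide fluorescence with Tau-mGFP, which is why such tracing uses the weaker Rivers line.

That requires driver and reporter in the same animal, however. Tau-mGFP is an insertion at the tau locus, so mice with two wild-type alleles don't have it.

Use Kang, whose roughly 90% recombination will dilute your phenotype much less. Give the usual 0.2 mg/mL EdU in drinking water from day 7 for about 24 days, check that nearly all progenitors are labeled, and compare densities of EdU-positive, CC1-positive cells.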